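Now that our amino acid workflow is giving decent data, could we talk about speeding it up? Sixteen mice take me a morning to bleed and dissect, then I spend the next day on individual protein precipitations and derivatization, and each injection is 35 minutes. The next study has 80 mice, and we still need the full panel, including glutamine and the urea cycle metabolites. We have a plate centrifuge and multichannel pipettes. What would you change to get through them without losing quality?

I'd move the preparation into 96-well plates and keep the 35 minute method for this study. Eighty samples plus standards and QCs take about 60 hours, mostly unattended, so revalidating a faster separation could cost more time than it saves.

1. Collect over five mornings of 16, balancing groups across days and keeping fasting and clock time constant. A second person spinning blood and freezing tissue helps most. Don't batch the spins: draw into EDTA, spin each tube immediately and quick-freeze the plasma, noting the time from draw to freezing. Even on ice, mouse blood can lose most of its arginine to ornithine in a couple of hours, probably through arginase. The rate is uncertain, so if tubes must wait, first split blood from several mice per group and compare immediate spinning with your longest hold. Store single-use aliquots at −80°C in a rack matching your plate map.
2. Precipitate in polypropylene plates promptly on thawing, since plasma also contains arginase. Keep your current chemistry if it scales down. Otherwise, start with 10 µL plasma and 90 µL cold methanol containing labeled internal standards, including glutamine, arginine, ornithine and citrulline. Seal, shake for five minutes, and spin at 3,000 to 4,000 g for 20 minutes at 4°C. Use a filter plate if the pellets are loose.
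3. Derivatize by multichannel, keeping reaction times equal across columns. Prewet tips for volatile solvents, and avoid prolonged heat or strong acid, which degrade glutamine.
4. Run two randomized plates of 40, each with calibrators, blanks and a pooled QC every eight to ten injections. Each takes about 30 hours, so prepare the second only when needed and keep the autosampler cold.
5. Rehearse first with 8 to 12 existing samples prepared both ways. Look for agreement within about 15% and QC CVs below 10 to 15%, then reinject after 36 hours to check stability. If the derivatives fade, use smaller daily batches or automated derivatization just before injection.

Preparation should fall to about half a day per plate. If studies this size become routine, AQC derivatization with UHPLC can bring runs down to 10 to 15 minutes, while HILIC-MS/MS removes derivatization altogether. With either, recheck leucine and isoleucine resolution, and that citrulline is separated from arginine and glutamine from lysine.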